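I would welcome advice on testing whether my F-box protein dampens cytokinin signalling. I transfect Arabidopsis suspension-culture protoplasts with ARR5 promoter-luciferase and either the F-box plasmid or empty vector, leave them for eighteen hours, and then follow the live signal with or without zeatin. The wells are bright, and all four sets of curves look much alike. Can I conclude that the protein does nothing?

Your empty-vector cells barely respond to zeatin, so there is almost nothing to inhibit. Eighteen hours of waiting raises basal light and masks induction, presumably through accumulated luciferase. Repeat with readings starting six hours after transfection, adding zeatin or mock an hour later. The reporter alone will still respond weakly, so include 1 µg ARR2 plasmid per 200,000 protoplasts to supplement the apparently limiting B-type regulators. Integrate ten hours of post-treatment light, subtract mock from zeatin, and compare that difference with and without your protein. Check the timing in your culture.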